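When does a summary misrepresent its contents? In studies of how people correct movement errors, early trials reflect learning an unfamiliar task. Their large errors pull down the whole session's estimated correction rate, so the settled trials need their own analysis.

In blood vessel cells, the protein DLC1 suppresses the signalling switch Rho at the bottom membrane. Whole-cell assays miss this because they include active Rho from elsewhere. Each summary merges parts that obey different rules.

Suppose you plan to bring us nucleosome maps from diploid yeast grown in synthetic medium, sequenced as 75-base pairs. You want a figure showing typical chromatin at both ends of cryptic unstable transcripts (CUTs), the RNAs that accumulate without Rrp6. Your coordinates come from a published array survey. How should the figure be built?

A borrowed list can also contain two populations, and its average will confuse them. Genuine CUTs correspond to the settled trials or the bottom membrane. The unconfirmed entries, roughly a fifth, do more than dilute them: they contribute most of an apparent 3′ dip, probably because they are misclassified.

Neither timing nor location will separate these populations, so we recommend retesting every entry. Send replicated, strand-specific RNA from wild-type and rrp6Δ cells of your background and medium. We confirm entries with sustained, depth-normalised elevation of about twofold or more, leaving faint ones undecided. We then plot full, confirmed and unconfirmed sets in 500 bp windows around each end. Use the confirmed curve to describe CUTs.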